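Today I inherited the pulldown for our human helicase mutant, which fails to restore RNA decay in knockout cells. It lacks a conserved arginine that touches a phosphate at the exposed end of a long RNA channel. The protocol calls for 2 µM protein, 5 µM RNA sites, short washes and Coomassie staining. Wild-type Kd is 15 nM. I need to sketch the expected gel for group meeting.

Most people would start by sketching an almost empty mutant lane. But the cellular defect doesn't tell me recovery, and the rest of the channel can still grip RNA.

My protein P and sites R both dwarf Kd. Setting S = P + R + Kd, I get occupancy from [S − sqrt(S² − 4PR)]/(2P). A tenfold weaker mutant would still be 95% bound. Having no reason to expect drastically faster loss during washes, I'll sketch nearly matching bands. Findings elsewhere are mixed, so I'll check with a gel shift titration against trace RNA.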